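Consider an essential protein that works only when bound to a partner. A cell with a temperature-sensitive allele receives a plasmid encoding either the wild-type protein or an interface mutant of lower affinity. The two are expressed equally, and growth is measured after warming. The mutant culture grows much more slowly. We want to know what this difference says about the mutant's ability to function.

Growth depends on how much partner is in working complexes. Let P, M and R be the free concentrations of partner, mutant and surviving inactive resident protein. With dissociation constants Km and Kr, the two complexes have equilibrium concentrations PM/Km and PR/Kr. The mutant's share of bound partner is therefore

(M/Km)/(M/Km + R/Kr).

Suppose, for illustration, that M/Km is 10 and R/Kr is 100. That share is about a tenth. With R at zero, however, the mutant occupies M/(Km + M) of all partner, about nine tenths. Matching plasmid expression leaves R in the equation, so poor growth need not mean poor intrinsic function.

The remedy is to eliminate R. Repress or delete the resident gene, verify loss by a blot distinguishing the products, and remeasure identical constructs at the same temperature. Assign the mutant whatever defect remains.

This model omits self-assembly, through which resident subunits can conceal defects, so retest successful complementers too. Observations across labs are inconsistent, and only comparing both hosts shows what applies to your protein.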